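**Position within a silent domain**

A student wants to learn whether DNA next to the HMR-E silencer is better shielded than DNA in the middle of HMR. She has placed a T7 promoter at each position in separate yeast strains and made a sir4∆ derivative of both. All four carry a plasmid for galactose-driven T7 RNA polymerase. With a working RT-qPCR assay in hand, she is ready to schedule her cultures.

Transcripts from a silenced T7 promoter are scarce just after the polymerase appears and become more abundant the longer it is present. Cultures propagated in galactose may thus show only a few fold repression where the initial block exceeded a hundredfold. Both positions could then seem poorly shielded.

The student should withhold galactose, even from plates, until the experiment begins. She grows triplicate cultures in selective 2% raffinose medium at 30°C to OD600 0.7, removes a baseline sample and adds galactose to 2%. She freezes pellets after 0.5, 1, 2, 4 and 8 hours, diluting with warm galactose medium to keep the density steady.

For each position and time, she measures random-primed total RNA and divides reporter/control in sir4∆ by reporter/control in SIR+. Immunoblots check that polymerase levels match, and polymerase-free strains reveal background.

The positions are then compared at one stated early time. Two hours is the default, but timing may vary between constructs, so she confirms that both mutants are well induced by then and that the SIR+ signals have barely risen.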